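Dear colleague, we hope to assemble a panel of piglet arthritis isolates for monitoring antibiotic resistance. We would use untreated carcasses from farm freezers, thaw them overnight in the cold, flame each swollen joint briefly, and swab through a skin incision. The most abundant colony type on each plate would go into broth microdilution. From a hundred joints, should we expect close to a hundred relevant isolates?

Dear colleague, I would expect considerably fewer. Your isolates will be labelled by their site of origin, yet the sampling path runs through another habitat that gets only a moment's heat. Some residents of a furrowed surface probably survive that, and once they reach a plate, being abundant doesn't prove that they came from deeper down.

With flame alone on thawed piglet skin, mixed cultures are likely to be the majority. Picking the dominant colony will sometimes give you a skin strain, particularly of Staphylococcus hyicus, and discard the pathogen. Your resistance figures would then partly describe skin flora, and I can't predict whether that would raise or lower them.

Treat the skin with 70% alcohol before the burner. Clean the site, apply the alcohol, and let it dry off. Set the bottle and wipes at a safe distance, flame for 2–4 seconds, and use a fresh sterile blade, keeping the swab clear of the cut. The evidence is only suggestive, but plan on about thirty mixed cultures per hundred even then.

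For that reason, swab a normal-looking opposite joint first in each piglet. Admit to the panel moderate or profuse pure growths of known pathogens from joints with lesions, and seek histological support for any species that turns up nearly as often in your controls.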